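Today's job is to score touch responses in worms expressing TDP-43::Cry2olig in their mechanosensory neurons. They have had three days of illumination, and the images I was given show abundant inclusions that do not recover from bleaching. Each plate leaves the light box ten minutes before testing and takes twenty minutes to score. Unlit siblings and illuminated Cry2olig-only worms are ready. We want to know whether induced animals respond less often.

I would worry about losing inclusions after a night in darkness, since even those still immobile at six hours can dissolve near twelve. Evidence on that timing is mixed, and I would check our strain before allowing a long delay. Here, each plate is finished half an hour after leaving the light, comfortably inside the provisional six-hour window.

I will keep the schedule. I will score blind, give every worm the same number of touches, and compare response fractions with both controls across replicate plates, treating the induced animals as carrying inclusions.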